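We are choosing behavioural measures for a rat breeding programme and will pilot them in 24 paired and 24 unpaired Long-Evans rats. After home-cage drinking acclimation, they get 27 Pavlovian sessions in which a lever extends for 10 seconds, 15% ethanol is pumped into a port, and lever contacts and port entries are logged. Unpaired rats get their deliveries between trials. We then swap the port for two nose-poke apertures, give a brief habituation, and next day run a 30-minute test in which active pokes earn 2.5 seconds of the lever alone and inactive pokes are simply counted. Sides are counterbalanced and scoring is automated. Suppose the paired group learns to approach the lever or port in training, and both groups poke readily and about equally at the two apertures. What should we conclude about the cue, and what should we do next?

Approach that develops in paired rats and not in unpaired rats would show that the lever predicts ethanol. Equal poking would leave open whether they will also work for it, because a first test can be dominated by other reasons to poke.

The apertures are nearly new, they replace the port where both groups drank for 27 sessions, and poking resembles the port entry that used to find ethanol. Exploration and ethanol seeking could therefore fill much of the 30 minutes at both holes. Within that same period, the rats must discover which hole produces a lever lasting only 2.5 seconds. A modest preference could easily be buried, whereas with more time, fruitless poking should fade and responding supported by the cue should persist longer. Results differ between laboratories, however, and with food cues a preference often appears in a single session.

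Side bias and scoring error are poor explanations given counterbalancing and automation, and ready poking rules out inactivity. If lever movement were strongly rewarding in itself, both groups should favour the active hole. More Pavlovian training is unlikely to help much, since the association is already learned. It remains possible that the cue is only a predictor, especially for rats that approach the port, but one session cannot separate that from masking. Repeated testing does risk extinguishing the cue's value, although I would expect, with moderate confidence, that 27 sessions of conditioning will outlast the novelty of two holes.

Record the cue as predictive, with conditioned reinforcement unresolved, and give the same rats the identical test on three more days, keeping their active sides fixed and withholding ethanol. Compare active and inactive pokes between groups across all four sessions. An active preference that emerges more strongly in paired rats would support conditioned reinforcement, while a parallel decline at both holes would argue for dropping this measure. Do not choose breeders on the first day's scores.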